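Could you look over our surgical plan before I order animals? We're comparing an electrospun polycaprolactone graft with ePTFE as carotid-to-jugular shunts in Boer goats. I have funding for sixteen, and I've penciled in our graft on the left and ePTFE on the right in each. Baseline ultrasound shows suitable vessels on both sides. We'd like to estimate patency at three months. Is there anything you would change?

Yes, I would give each goat just one graft and leave its other jugular alone. Both materials can provoke stenosis near the venous anastomosis, so your layout could choke drainage from the head in about a month and cost you animals through brain edema.

Randomize eight goats to each material, four left and four right. Treat this as feasibility work unless a power calculation supports more.

Scan the graft and both jugulars every week. Narrowing in both veins needs a prompt call to your veterinarian and closer checks, even if the goat looks well. A swollen head, dullness, head pressing, ataxia, blindness or seizures is an emergency.

Should pairing prove essential, agree on neurological humane endpoints and provisionally allow for losing a third, which means eighteen goats for twelve pairs. That allowance is very uncertain, and other groups' experience is mixed, so test it by following a few animals past week four first.

Finally, count every implant when reporting patency, because dropping goats lost to stenosis flatters the result.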